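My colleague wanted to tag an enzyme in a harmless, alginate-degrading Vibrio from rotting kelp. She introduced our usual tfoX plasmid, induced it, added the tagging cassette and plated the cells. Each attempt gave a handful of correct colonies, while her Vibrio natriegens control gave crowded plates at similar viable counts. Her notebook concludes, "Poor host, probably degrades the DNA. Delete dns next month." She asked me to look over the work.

Calling this a poor host could understate its capacity a hundredfold or more, and the counts do not single out the nuclease. They would look the same if the cells lacked enough QstR, the regulator needed alongside TfoX to express uptake and integration genes. Her rare, correct colonies show that the machinery can work, making this a good candidate for rescue.

I recommend a plasmid swap first. She should clone qstR behind tfoX under the same inducible promoter, then test it against tfoX alone and empty vector in both strains, with equal amounts of strain-matched donor. She should divide resistant colonies by viable cells and compare replicates on a log scale. A jump confined to the kelp isolate would implicate QstR.

If it stays weak, she should try a LuxR-responsive reporter in dense culture. A dim signal justifies trying a luxO deletion, followed by growth checks. Failing that, normal induction of competence transcripts would point toward Dns.

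This order reflects cost. The rescues have little precedent and have not been compared directly with dns deletion.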